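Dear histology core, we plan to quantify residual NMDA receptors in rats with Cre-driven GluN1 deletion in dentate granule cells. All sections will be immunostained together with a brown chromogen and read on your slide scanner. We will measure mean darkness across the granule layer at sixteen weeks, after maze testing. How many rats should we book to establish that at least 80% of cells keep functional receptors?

Batch variation would be the usual concern, but staining everything together takes care of that. What affects your numbers more is that a pooled, amplified signal stands in for a cell count. Such signals can stay high while their source dwindles. Cells that lose nine tenths of the receptor US28 keep about half their downstream signalling, probably because the pathway is nearly saturated.

Your darkly stained granule cells could similarly dominate the scan. More rats would then give a more precise overestimate, and you might wrongly certify the 80%.

In mouse CA1, near-normal chromogenic RNA staining and behaviour can accompany loss of NMDA currents in about half the neurons. Your preparation may differ, so book recordings to find out. In magnesium-free solution, score synaptically active cells for slow events that persist in 20 µM NBQX and vanish in 50 µM D-AP5. If about half are negative, a margin of ten percentage points takes roughly 96 independent cells. Spread recordings over several rats, add cells to allow for clustering, and include floxed controls.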